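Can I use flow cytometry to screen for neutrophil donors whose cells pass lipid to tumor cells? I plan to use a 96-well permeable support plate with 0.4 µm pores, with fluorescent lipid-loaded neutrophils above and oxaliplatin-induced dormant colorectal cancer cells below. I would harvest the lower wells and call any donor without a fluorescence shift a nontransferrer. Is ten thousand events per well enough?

You could end up calling donors nontransferrers when their neutrophils' medium would label the very same cells. In this pairing, conditioned medium can make recipients fluorescent while a 0.4 µm insert shows no transfer. That rests on qualitative fluorescence in just these two cell types, and the reason remains open. Collecting more events won't help if the label never arrives.

For each donor, incubate washed, labeled neutrophils in fresh medium and put that medium, unfiltered, on a second set of recipients. Include the final wash and probe-only medium, and record neutrophil viability. A cytometer will happily count leaked dye or attached debris as uptake, and a clean wash doesn't rule out later leakage.

Where the formats disagree, compare one batch before and after 0.4 µm filtration through your plate's membrane material, matching volume and time. Treat probe-only medium likewise. Loss from probe-only medium suggests adsorption or aggregates, loss from donor medium alone indicates retained material, and no loss points toward dose or timing.

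Confirm positives with isotope-labeled fatty acid, and don't classify anyone as negative from the support plate alone.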